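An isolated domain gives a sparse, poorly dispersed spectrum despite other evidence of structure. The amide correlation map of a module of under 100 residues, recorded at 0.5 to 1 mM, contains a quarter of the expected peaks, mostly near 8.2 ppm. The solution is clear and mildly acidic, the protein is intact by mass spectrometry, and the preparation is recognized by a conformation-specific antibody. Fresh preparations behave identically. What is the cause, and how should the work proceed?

The likeliest cause is self-association at NMR concentration. The folded core broadens beyond detection, leaving only flexible segments near 8.2 ppm. Soluble oligomers can stay clear and escape routine mass spectrometry, and antibody binding is usually tested at far lower concentrations.

Before refolding or redesigning, record spectra at about 500, 100 and 20 µM, greatly increasing the scans as you dilute and inspecting low contours. If peaks are still missing, add the mild detergent CHAPS to the dilute sample in steps up to about 10 mM, since dilution alone may not suffice. Also run SEC-MALS or dynamic light scattering without detergent. The results separate three possibilities:

- If dispersed peaks appear, or the particles are oversized, association is probably responsible, so keep the preparation. Screen 50 to 300 mM salt, pH values farther from the pI, and 50 mM each of arginine and glutamate. Choose the mildest condition that approaches the expected peak count.
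- If the protein is monomeric and dilution with CHAPS changes nothing, suspect conformational exchange or a molten globule, which an antibody can pull into the native fold. Compare spectra from 10 to 40 °C, try neutral pH, and add any known ligand or metal. A cooperative melt by circular dichroism argues for a stable fold.
- If neither approach helps, the boundaries may cut into the fold or expose an interdomain surface. Compare with a predicted structure, then extend the ends by five to ten residues, include the neighboring domain or mutate exposed hydrophobic residues.

Postpone assignments until about 90% of the expected peaks appear. If only dilute samples behave, 100 to 200 µM is workable with a cryoprobe.

CHAPS may impede binding, so recheck any negative binding result without it, adding a slight excess of unlabeled domain to the 15N-labeled partner. Watch for fading peaks as well as shifts. Aggregates can bind nonspecifically, so include a nonbinding control domain and compare affinities of longer constructs with and without the module.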